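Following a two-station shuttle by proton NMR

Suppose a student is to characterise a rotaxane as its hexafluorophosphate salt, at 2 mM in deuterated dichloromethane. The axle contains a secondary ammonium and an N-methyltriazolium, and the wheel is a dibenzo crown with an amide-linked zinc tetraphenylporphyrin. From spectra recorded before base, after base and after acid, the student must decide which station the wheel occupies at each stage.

The spectral changes arise because deprotonation alters both the axle's charge and the crown's hydrogen-bonding partner. The CH₂ groups flanking the ammonium move upfield by about 1.2 ppm. At the receiving station, the triazolium C–H moves downfield by about 1.5 ppm and the adjacent CH₂ by about 0.7 ppm. These signals behave as usual with the porphyrin attached, although the positions deduced from them have not been verified by other means.

The N-methyl behaves differently. It moves upfield in a shuttle with an undecorated crown, but downfield, by approximately half a ppm, with this porphyrin crown. A student relying on the familiar direction would wrongly conclude that switching had failed. One proposed explanation is that the porphyrin folds against the vacant triazolium and shields it until the wheel arrives. Deshielding by the approaching porphyrin or its linker would also fit.

Tabulate the three station signals across all three spectra. When they show the expected changes and roughly recover with acid, assign the wheel to the ammonium, then the triazolium, then the ammonium again.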